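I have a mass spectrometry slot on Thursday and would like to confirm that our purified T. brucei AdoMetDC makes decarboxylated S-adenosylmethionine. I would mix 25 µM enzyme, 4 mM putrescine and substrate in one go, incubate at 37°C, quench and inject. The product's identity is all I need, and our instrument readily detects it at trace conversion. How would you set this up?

Your setup suits the question. The order of addition matters when someone wants to quantify how much putrescine stimulates this enzyme. Full activity with putrescine reportedly follows 2 h of preincubation at 37°C, a treatment that does nothing to basal activity, so a ratio measured right after mixing may come out low. For that job, both the putrescine tube and its control should be preincubated before they get substrate.

You are asking only what the product is, and you can see traces of it. A slower reaction would give a smaller peak, but the compound would have the same mass, retention time and fragments. Two extra hours would not change your conclusion.

Prepare the reaction alongside a control lacking enzyme, quench both in the same way, and remove the protein before injection. Look for an enzyme-dependent species about 44 Da lighter than the substrate, corresponding to loss of carbon dioxide. Confirm it by fragmentation or against an authentic standard. Go ahead and add everything at once on Thursday.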